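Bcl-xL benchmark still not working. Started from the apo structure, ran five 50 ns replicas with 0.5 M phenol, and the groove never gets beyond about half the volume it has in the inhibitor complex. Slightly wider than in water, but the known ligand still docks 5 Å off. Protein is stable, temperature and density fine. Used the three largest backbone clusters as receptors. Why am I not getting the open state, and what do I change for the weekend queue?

Most likely, 50 ns is too short for the helix α3 shift and the Phe105 and Tyr101 rearrangements that open the groove. Phenol may also be too polar to hold it open. Your largest backbone clusters compound this by favouring common, closed states.

Before queuing, redock the ligand into its own crystal structure. If it misses by more than 2 Å, fix the protonation, box size or ligand sampling first.

I'd spend most of the weekend on eight apo replicas of 200 to 300 ns in 0.2 M benzene, using hydrogen mass repartitioning and 4 fs steps. Check early for aggregation, adding repulsion between probes if needed. Also run the complex with its inhibitor removed, three 100 ns replicas each in phenol and benzene. If both stay open, your problem is reaching the open state. If only benzene holds it, probe choice matters. If both collapse, try a larger hydrophobic fragment of the inhibitor.

For docking, filter frames by groove volume, cluster on the lining side chains, and take 10 to 20 receptors, including rare ones with probes buried in both p2 and p4.

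If the apo runs still stay shut, move to SWISH or metadynamics on the α3 to α4 separation.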